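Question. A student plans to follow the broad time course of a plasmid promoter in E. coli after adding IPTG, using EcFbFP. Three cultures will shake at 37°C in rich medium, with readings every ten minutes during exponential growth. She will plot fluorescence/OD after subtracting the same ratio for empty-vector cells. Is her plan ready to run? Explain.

Model answer. She is judging production from an accumulated amount, which can mislead when removal also varies. Macrophage counts in an inflamed mouse abdomen, for example, can be normal despite impaired movement, possibly because arrival and departure both slow.

To deceive her, reporter losses would have to pull fluorescence away from the course of transcription. That happens with strongly expressed EcFbFP in minimal medium, especially glycerol, where degradation and perhaps flavin shortage make a steady promoter appear to wane.

Her cultures, however, will grow in rich medium, where EcFbFP is known to follow mRNA well. That suffices for a broad time course, so she can proceed with her existing reporter. She should excite at 450 nm, read at 495 nm, subtract background as planned and interpret the exponential-phase curve in the ordinary way.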